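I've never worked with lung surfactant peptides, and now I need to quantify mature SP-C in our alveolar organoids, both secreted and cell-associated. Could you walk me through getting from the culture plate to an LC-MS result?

Treat SP-C like a lipid: extract it into organic solvent and measure it intact. It is about 4 kDa, normally carries two palmitoyl groups and is easily lost in standard proteomics preparations.

Collect the medium, then release the organoids from their matrix with cold recovery solution. They usually secrete inward, so gently break them open, spin at 300g for 5 minutes and count that supernatant as secreted too. Reserve some of the cell pellet for DNA normalization.

Add an internal standard, ideally labeled, palmitoylated SP-C, or otherwise another species' SP-C with a distinct mass. Perform a Bligh and Dyer extraction in glass, starting at 1:2:0.8 chloroform, methanol and aqueous sample, then adjusting to 2:2:1.8. Collect the lower phase, re-extract, dry under nitrogen and promptly redissolve in acidified chloroform/methanol. Avoid reducing agents and alkali, which remove the palmitates.

Use a C4 column at about 50°C with a gradient into isopropanol-rich solvent containing 0.1% formic acid. Identify the charge states with your standard, include oxidized and less palmitoylated forms, and quantify against an extracted calibration curve. If phospholipids suppress the signal, remove them on Sephadex LH-20.

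Practice on a little poractant alfa first, then pilot several pooled wells alongside a matrix-only blank, since the secreted fraction will probably set how much material you need.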